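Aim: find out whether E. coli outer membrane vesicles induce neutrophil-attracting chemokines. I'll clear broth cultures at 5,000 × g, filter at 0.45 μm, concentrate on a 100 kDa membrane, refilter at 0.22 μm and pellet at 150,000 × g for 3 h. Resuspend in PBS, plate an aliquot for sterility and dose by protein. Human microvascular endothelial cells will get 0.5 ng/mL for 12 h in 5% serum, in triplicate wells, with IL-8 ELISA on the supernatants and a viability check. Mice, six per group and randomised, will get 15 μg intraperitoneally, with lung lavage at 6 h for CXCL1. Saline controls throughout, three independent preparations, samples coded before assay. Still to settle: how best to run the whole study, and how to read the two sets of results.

Let's ride along with a vesicle. It passes both filters, is retained by the 100 kDa membrane and spends three hours pelleting. It may clump, but gentle resuspension should return it largely intact, with its lipopolysaccharide (LPS) exposed. Flagellar fragments, pili and aggregates can make the same trip, so could they be what the cells respond to?

An endothelial cell meets only 0.5 ng/mL of total protein. Even if a tenth were flagellin, that would be about 1 pM, mostly locked in filaments that hide the TLR5-binding site. Pili and aggregates would be similarly scarce. LPS is potent enough, but it is the vesicle's own surface, and most sedimentable LPS from a broth supernatant should be in shed membrane. Contaminants would need to carry most of the activity to overturn our reading, which is unlikely.

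Over the next minutes, serum supplies LPS-binding protein and soluble CD14, allowing TLR4 signalling. Transcription follows within an hour or so, and IL-8 accumulates in the medium, so it is still there at 12 hours.

The mouse meets a much larger dose. Peritoneal macrophages respond, vesicles and cytokines reach the circulation, and the lung makes CXCL1 within hours. Six hours may be past the peak, but levels should remain above saline controls. The animals may become cold and lethargic, so we monitor them against humane endpoints.

We can run the study as planned, using endotoxin-free PBS, single-use aliquots, one serum lot and consistent lavage volumes. We should expect increased IL-8 with preserved viability, and increased lavage CXCL1. Together these support vesicles inducing neutrophil-attracting chemokines, probably largely through their own LPS. Electron microscopy and a density gradient on one preparation would be useful characterisation. We read the culture result as a direct endothelial response and the mouse result as a lung response during systemic inflammation, without assigning its cellular source or claiming neutrophil recruitment itself.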